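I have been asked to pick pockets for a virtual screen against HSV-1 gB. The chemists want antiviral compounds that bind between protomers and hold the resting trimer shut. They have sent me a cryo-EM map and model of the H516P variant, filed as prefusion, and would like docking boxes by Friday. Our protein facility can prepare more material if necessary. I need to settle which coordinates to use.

Dock against closed wild-type gB. H516P traps the open, primed intermediate, because the closed trimer needs straight central helices as much as the postfusion form does. I could otherwise be targeting gaps that vanish on closure.

I will request full-length wild type, extracted in DDM/CHS at pH 8, and expect around 80% closed particles. That estimate has limited support, so I will classify in 3D and select straight helices with a sealed apex. Proline-free S392C/A527C would give uniformly closed material, but its distorted 392 loop makes wild type my docking template.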